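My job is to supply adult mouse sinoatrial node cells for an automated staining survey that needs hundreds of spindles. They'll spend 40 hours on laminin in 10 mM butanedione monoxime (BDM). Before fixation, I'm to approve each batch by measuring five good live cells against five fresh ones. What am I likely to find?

Fixative shrinkage can't affect my comparison, since the cells will be alive. But a small, freely chosen portion is vouching for everything, and if my choice migrates toward an exceptional portion, so does the verdict. Blood-separation strips have this trap: for unknown reasons, plasma beside the red cells yields extra protein, so cutting there overstates the rest.

My five cells would be that favourable cut. I'll probably find normal lengths, and could approve batches with far too few spindles.

BDM can leave a few fresh-looking cells while the population shortens and rounds as though untreated. The better prospect is 20 µM (S)-nitro-blebbistatin, which can sustain both length and spindle fraction. That isn't every lab's experience, so I'll pilot both beside drug-free medium across three isolations. Approval will rest on random wide fields at 0 and 40 hours, scored for length, total cells and percentage elongated.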